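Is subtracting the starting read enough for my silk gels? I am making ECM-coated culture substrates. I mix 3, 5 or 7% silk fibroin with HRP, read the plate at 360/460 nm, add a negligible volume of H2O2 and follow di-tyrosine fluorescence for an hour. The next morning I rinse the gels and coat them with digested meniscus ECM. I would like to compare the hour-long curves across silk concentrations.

Yes, subtract each well's starting read and compare the curves. Because the peroxide adds negligible volume, your pre-peroxide value serves as F(0). Calculate F(t) − F(0) for every well, average the replicates at each silk concentration, and plot the means with their spread. You can then compare how quickly they rise and where they level off.

More work is needed when ECM is in the well during the reaction. Its background fluorescence can fall for about ten minutes after it meets HRP and peroxide, a loss that both a starting read and a no-peroxide control miss. In that case you would run ECM alone with both reagents, zero it at the bottom of the dip, and compare each blend with the sum of its components.

Your ECM goes on the morning after the last reading, so it cannot have affected these curves, and ECM-only wells would tell you nothing about them. Just confirm that the substrates have set before coating, as fluorescence alone does not establish gelation.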